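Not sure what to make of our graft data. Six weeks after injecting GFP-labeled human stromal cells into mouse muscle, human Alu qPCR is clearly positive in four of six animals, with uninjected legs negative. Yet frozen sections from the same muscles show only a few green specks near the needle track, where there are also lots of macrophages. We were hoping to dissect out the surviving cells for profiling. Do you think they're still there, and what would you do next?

My bet is that a few cells survive at most, and that the specks are largely macrophage autofluorescence or engulfed debris. Stromal cells usually persist poorly in muscle, especially in immunocompetent hosts. Alu PCR is sensitive enough to be clearly positive with a handful of cells, and it doesn't establish viability. Still, DNA from dead cells is generally cleared fairly quickly, so a signal at six weeks deserves a proper look.

I'd first stain existing sections for human-specific lamin A/C or Ku80, with anti-GFP, F4/80 and DAPI. Sample every 100 to 200 µm through the injection site, and include human cells and uninjected muscle as controls. Rabbit primaries for the human marker avoid mouse-on-mouse background.

- If the specks glow in several channels, lie within macrophages and lack human nuclei, they're autofluorescence or debris. Any survivors are rare or elsewhere in the muscle.
- If you find intact human nuclei without GFP and the muscle was frozen unfixed, the GFP has probably leaked out. Next time, fix in 2 to 4% PFA for a few hours and cryoprotect before freezing.
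- If human nuclei lack GFP in properly fixed tissue, suspect silencing, particularly with a CMV promoter, or incomplete labeling. Identify the cells by a human marker instead.

Alongside that, convert the Alu signal to cell numbers using human cells diluted into mouse muscle homogenate. RT-qPCR for a human-specific housekeeping transcript, with a no-RT control, would be better evidence of life.

I wouldn't dissect the specks, since you'd probably profile macrophages. If you find clusters of human nuclei, capture them using stained adjacent sections as a map. If they're scattered, digest fresh muscle and sort live cells on human HLA-ABC or CD29, excluding mouse CD45.

If almost nothing remains, harvest at one to two weeks, ideally in NSG mice. Include a day-zero leg to confirm that GFP survives your processing, and a killed-cell injection to show how long Alu lingers by itself.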